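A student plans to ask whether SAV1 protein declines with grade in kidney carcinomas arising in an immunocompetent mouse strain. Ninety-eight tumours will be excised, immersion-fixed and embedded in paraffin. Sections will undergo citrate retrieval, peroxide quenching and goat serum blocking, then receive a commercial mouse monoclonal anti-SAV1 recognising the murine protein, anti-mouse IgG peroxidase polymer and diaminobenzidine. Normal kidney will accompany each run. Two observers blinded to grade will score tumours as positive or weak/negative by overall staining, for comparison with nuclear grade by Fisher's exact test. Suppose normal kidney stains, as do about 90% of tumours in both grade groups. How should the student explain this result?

The important detail is that a mouse primary antibody is being used on mouse tissue. The anti-mouse IgG polymer cannot distinguish the anti-SAV1 antibody from the animal's own IgG. These mice are immunocompetent, and their tumours are immersion-fixed without perfusion, so IgG will remain in vessels, interstitial fluid, plasma cells and damaged or necrotic cells. Goat serum blocks nonspecific adsorption and peroxide quenches endogenous peroxidase, but neither stops the polymer from binding its intended target.

This background could readily determine the result. Tumour vessels are leaky, enough IgG commonly survives fixation and retrieval to stain clearly, and scoring by overall staining allows a tumour that has lost SAV1 to be called positive. Both grades would be pushed towards the same high rate, hiding any real decline. Normal kidney offers no reassurance because it also contains IgG, and blinding cannot remove an artefact that both observers see.

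The monoclonal might also bind another cellular protein, but nothing here particularly suggests that, whereas detection of endogenous IgG would occur even with a perfectly specific primary.

The student should therefore report that the uniform 90% positivity may well reflect endogenous mouse IgG, and that a nonsignificant Fisher's test here cannot show that SAV1 is retained with grade. Adjacent sections from both grades and normal kidney should be processed with the primary omitted, where persistent staining would confirm background from the detection system. The series should then be restained using a validated rabbit anti-SAV1 with an anti-rabbit polymer that does not recognise mouse IgG, or using anti-mouse Fab blocking. Once the no-primary sections are clean, staining within tumour cells can be scored and compared with grade.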